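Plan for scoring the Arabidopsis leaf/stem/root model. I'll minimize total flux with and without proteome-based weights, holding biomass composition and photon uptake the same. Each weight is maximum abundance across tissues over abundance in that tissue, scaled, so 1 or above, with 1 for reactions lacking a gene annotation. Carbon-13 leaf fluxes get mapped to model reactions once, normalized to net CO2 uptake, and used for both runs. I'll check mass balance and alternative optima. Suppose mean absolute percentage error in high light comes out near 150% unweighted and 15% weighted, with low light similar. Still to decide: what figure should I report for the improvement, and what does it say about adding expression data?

Flux minimization was developed largely for microbes, and it assumes that total flux approximates enzyme cost in one cell type. A plant has tissues with very different enzyme inventories and duplicate routes across compartments, so a poor unweighted fit is plausible, and proteome weights supply relevant missing information.

Those weights rely on gene annotation, which is patchier for plant transporters, so unannotated reactions could become cheap bypasses. To explain your result, though, such bypasses would have to move fluxes towards independent carbon-13 measurements in both light conditions. Arbitrary diversion would more likely worsen the fit. The measured central pathways are also well annotated, and their leaf-enriched enzymes already have weights near 1.

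Percentage errors can also be dominated by small measured fluxes. Both runs share the same denominators, so the comparison is fair, and per-reaction errors will show how widely the gain is spread.

I would report that mean absolute percentage error fell from about 150% to 15% in high light, a tenfold reduction (90%, or 135 percentage points), with the low-light figures alongside. Provided the gap holds across your alternative optima, proteome weighting substantially improves this model's agreement with measured central leaf fluxes. Stem and root predictions remain untested.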